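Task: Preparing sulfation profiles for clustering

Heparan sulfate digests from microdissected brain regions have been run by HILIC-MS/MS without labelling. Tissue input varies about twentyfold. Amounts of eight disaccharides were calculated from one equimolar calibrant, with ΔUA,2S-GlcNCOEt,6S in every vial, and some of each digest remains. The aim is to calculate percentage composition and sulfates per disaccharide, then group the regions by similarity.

Clustering the table as it stands could group regions by tissue input. The internal standard can contribute a fixed signal to ΔUA,2S-GlcNAc,6S, from which it differs by a single methylene group. Small samples then appear rich in this disulfated unit, all other percentages shrink, and apparent 2-O- and 6-O-sulfation rise. Its usable range may begin around tenfold higher than those of the other seven, including the trisulfated unit. Support for that figure is slim, so establish your own.

1. Plot this disaccharide's uncorrected share against input. A rise towards the smallest samples is a warning.

2. Make the decisive check on a clean system. Run solvent, then replicate vials of internal standard alone, using the original lot and concentration. Read all eight channels.

3. Change the spike level. Background that changes in proportion belongs to the spike.

4. Compare it with authentic disaccharide. Agreement in retention and fragment ratios suggests an impurity, calling for less spike or a different lot or standard. Elution with the internal standard suggests co-isolation or in-source products, calling for different isolation, fragments or gradient.

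5. For new preparations, use the least spike that integrates precisely, equal in samples and calibrants. Measure new blanks after any change.

6. Define R as summed fragment area divided by internal standard area. Fit a dilution series with several points between 0.025 and 0.25 pmol, checking for a positive intercept or flat bottom before correction.

7. From the standard deviation s of spiked-blank R, estimate detection (3.3s/slope) and quantification (10s/slope) limits. Test them with repeated low standards.

8. Recompute amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). The calibrant must sit well above background, and results remain semi-quantitative. Label blank-like signals as not detected, which does not mean absent.

9. Rebuild the profiles, and cluster with and without the affected disaccharide. Distrust groups that depend on values near its floor.

If spiked blanks are empty and profiles still track input, look into adsorption, matrix suppression, adducts and sulfate loss.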